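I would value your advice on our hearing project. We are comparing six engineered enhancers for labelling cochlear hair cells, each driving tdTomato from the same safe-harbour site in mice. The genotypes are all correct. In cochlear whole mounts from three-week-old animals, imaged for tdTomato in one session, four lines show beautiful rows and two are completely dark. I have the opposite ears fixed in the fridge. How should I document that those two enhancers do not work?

Stain those spare ears for myosin VIIa before you conclude anything. It identifies hair cells independently of your construct. A cochlea whose hair cells have degenerated or changed fate can be dark even with a good enhancer, and correct targeting and four successful lines cannot rule that out.

Use ears from about ten animals per line, a secondary well separated from tdTomato, and an age-matched bright line as the standard. Image the full depth of the organ of Corti from base to apex, scoring both channels.

Normal myosin VIIa rows without tdTomato justify "no detectable activity at three weeks". If the rows are missing too, write "neither signal was detected, so enhancer activity could not be determined". Include the utricle as a staining check, and restain if it is also blank.

For an unresolved line, examine phalloidin and nuclear stains and a second founder. Marker loss alone does not show that cells died or that the enhancer harmed them. Give animal counts, list inconclusive lines separately, and calculate your success rate out of all six.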